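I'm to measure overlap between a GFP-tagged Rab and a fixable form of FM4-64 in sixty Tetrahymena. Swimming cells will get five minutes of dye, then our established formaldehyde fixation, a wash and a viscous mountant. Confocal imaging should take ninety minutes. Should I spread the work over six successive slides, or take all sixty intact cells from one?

Ninety minutes is a long confinement, and confined cells can reorganize themselves until the picture says more about the holding conditions than about the organism. Live Tetrahymena under a coverslip can acquire apparent multivesicular phagosomes, possibly through stress, increasingly with time and particularly in polyethylene oxide. These collect FM4-64, so with live mounts I'd inspect the dye channel and keep only cells with few or none.

But building a compartment takes a living cell, and mine will be fixed before they meet either mountant or coverslip. The sixtieth cell will have stopped trafficking at the same moment as the first. Six slides would only cost me mounting and focusing time. I'll make one, image sixty intact cells at constant settings, threshold each channel separately and calculate overlap as usual.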